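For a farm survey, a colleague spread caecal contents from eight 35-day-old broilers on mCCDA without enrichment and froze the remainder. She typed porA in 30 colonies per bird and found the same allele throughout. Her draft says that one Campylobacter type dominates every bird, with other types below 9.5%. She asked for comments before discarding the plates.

Keep the plates, because the draft's conclusion needs them. The 9.5% limit applies to pickable colonies, which can misrepresent even the growth around them. Skipping enrichment does not prevent this. A bird with two abundant types can readily give 30 matching picks, sometimes all of the lesser type.

Scrape each plate completely, confluent growth included, and extract DNA from the harvest and from bead-beaten frozen contents. Starting with tenfold dilutions, run triplicate high-fidelity PCRs of the porA short variable region alongside blanks, then sequence deeply. Resolve exact variants and drop chimeras, sequences with stop codons and variants totalling ten reads or fewer. Check that rarefaction levels off, and equalise depth.

Rank types by their direct reads, allowing for possible PCR bias. A type plentiful in the plate harvest but absent from her isolates grew and was passed over. Evidence for this problem comes from few flocks, so that check matters. For now, she can report one type among 30 colonies per bird, with abundant others not excluded.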